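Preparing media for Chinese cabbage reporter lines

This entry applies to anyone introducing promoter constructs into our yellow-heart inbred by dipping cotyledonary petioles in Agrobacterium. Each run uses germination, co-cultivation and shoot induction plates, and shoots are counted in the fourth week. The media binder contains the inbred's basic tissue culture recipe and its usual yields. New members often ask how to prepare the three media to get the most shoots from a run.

1. Add 50 µM tenoxicam to the germination plates. Infection roughly halves regeneration, and pretreated seedlings can give about 1.4 times as many shoots afterwards as untreated ones.
2. Pour the other two media without it, because it does not improve yield at those stages.
3. Set NAA using dipped explants, trying the binder's level and several higher ones with cytokinin fixed. The basic recipe can leave infected tissue short of auxin.
4. Raise solvent-only seedlings alongside and compare shoots per explant at 25–30 days, because the benefit is not widely confirmed and may differ in our inbred.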